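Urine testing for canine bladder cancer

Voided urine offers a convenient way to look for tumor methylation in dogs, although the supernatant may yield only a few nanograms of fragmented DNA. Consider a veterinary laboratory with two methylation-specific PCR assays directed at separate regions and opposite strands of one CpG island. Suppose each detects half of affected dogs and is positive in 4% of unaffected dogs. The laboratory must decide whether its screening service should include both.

A shared island might suggest that the assays will identify the same animals. However, a reaction can report methylation only if a suitable molecule enters it. Breakage separates neighboring regions, and bisulfite treatment creates a distinct template from each strand. When tumor copies are few, a dog missed by one assay may readily be detected by the other.

For positive rates p and q, first calculate the independent rate, U = p + q − pq. With M as the higher single rate, the working forecast is M + 0.7(U − M). The discount reflects the dependence of both assays on how much DNA the tumor sheds. Here U is 75%, and forecast sensitivity is about 68%. The same calculation raises the false-positive rate from 4% to nearly 7%, an important cost when most screened dogs are healthy.

The coefficient has only limited support from human urine and should be checked in dogs. The laboratory should run both assays on real specimens from affected and unaffected animals, count either signal as one positive island, and weigh the added detections against the added false alarms.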